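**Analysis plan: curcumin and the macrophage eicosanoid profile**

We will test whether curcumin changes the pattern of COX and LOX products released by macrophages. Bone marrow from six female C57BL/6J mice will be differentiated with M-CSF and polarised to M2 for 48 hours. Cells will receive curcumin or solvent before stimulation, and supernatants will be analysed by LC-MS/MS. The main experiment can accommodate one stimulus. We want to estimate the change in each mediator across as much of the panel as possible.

The default stimulus will be 1% Staphylococcus aureus-conditioned medium for 3 hours. In these cells, the familiar 15 minutes with 2.5 µM A23187 produces substantially less overall, leaving less signal in which to detect inhibition. The difference could arise from the nature of the stimulus, the twelvefold longer incubation or an imperfect ionophore dose. Agreement between laboratories is incomplete, so our first experiment will verify the choice.

1. We will grow strain 6850 in brain heart infusion broth for 18 hours at 37 °C with shaking, at biosafety level 2. After centrifugation at 3,400 × g for 10 minutes, the supernatant will be filtered at 0.22 µm. One batch will serve throughout.
2. Cells from three of the mice will be divided between 2.5 µM A23187 and conditioned medium, each for 15 minutes and 3 hours. Wells will hold 1.5 mL PBS with 1 mM calcium chloride, and the conditioned-medium dose will be 15 µL.
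3. Each duration will have solvent controls, 1% uninoculated broth controls and cell-free blanks, the last revealing signal carried in with the medium. Viability will be measured after stimulation.
4. Supernatants will be mixed with 3 mL ice-cold methanol containing deuterated standards and held at −20 °C for over 2 hours.
5. Samples will be centrifuged at 1,200 × g for 10 minutes at 4 °C. We will add 8 mL water at pH 3.5 to each supernatant, extract on C18 and quantify by LC-MS/MS.
6. We will subtract blanks and identify each stimulus's best yield of the panel's mediators.
7. In the main experiment, curcumin effects will be calculated as within-mouse ratios to stimulated solvent-treated wells, with viability reported alongside.

Step 7 will use ionophore, at its better duration, if its best yield is no lower than the medium's and the cells remain viable. In every other case, we will proceed with conditioned medium.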